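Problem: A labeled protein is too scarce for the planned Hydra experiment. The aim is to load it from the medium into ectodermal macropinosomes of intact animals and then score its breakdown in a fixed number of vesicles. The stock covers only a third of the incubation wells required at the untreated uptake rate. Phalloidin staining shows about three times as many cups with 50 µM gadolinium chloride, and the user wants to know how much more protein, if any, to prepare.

Prepare enough protein for the full number of wells calculated from untreated animals, even if you add gadolinium. In intact Hydra, this treatment produces many more cups but no detectable increase in dextran-filled vesicles after a 20-minute pulse. With a third of the wells, expect about a third of the vesicles needed for the breakdown assay.

Cause: A fixed sample shows how many cups are open at one moment, which is their initiation rate multiplied by their lifetime. Delivery depends on initiation rate multiplied by the fraction that seal. Slow or failed closure can raise the first quantity without raising the second.

Remedy:

1. Take yields from cargo that remains after washing. Leave phalloidin and LifeAct counts out of the calculation.
2. Divide the required vesicles by control vesicles per animal, keeping the imaged area constant. Divide by animals per well, round up, and multiply by protein per well. Allow that amount for each condition.
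3. Before economizing, test uptake with dextran. Give treated and untreated animals parallel 20-minute pulses of 5 µg/ml pHrodo dextran. Wash them, relax them in 2% urethane and image immediately, as urethane is cytotoxic. Run at least three independent preparations with about ten animals per condition, treating animals as nested within preparations. Cut wells only in proportion to a demonstrated cargo gain.
4. Obtain the baseline in the preparation you will load. Threaded, amputated body columns already have roughly ten times the cups per cell of fixed intact animals, and gadolinium does not significantly raise that level.
5. Count loaded vesicles in the first treated batch before committing the remaining protein. If cups are abundant but vesicles are not, record actin and dextran together, with several frames across a cup's roughly two-minute life, and score the fraction that leave a filled vesicle. Use a pH-insensitive dextran to check whether weak acidification is hiding pHrodo.

Limits: Uptake evidence covers only one dose and pulse length, so a small benefit is possible. Whether stalled cups, aborted cups or dim dye explain the mismatch is unknown.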